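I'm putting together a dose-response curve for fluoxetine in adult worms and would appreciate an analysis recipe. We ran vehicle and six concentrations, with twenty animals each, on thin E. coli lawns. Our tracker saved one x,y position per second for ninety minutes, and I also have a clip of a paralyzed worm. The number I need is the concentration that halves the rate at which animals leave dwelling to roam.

A quick fit could give you the concentration that halves twitching. Standard hidden Markov models use Gaussian emissions, under which one wild frame can count as a departure from dwelling, even if you take logs first. Those false exits could swamp the real ones. The main protection is a heavy-tailed Student's t emission, backed by a common covariance and a fixed cost for switching.

Start with neighboring velocities, v₁ and v₂. Record r = 1 wherever their dot product is negative, and r = 0 elsewhere. Skip turning angle, which adds little beyond reversals and gets noisy in slow worms. Do keep acceleration, because it follows speed during dwelling much more than during roaming. Calculate it as |v₂−v₁|/Δt, changing the minus to a plus when r = 1. Divide speed and acceleration by their noise levels in your paralyzed worm, then take asinh of each to form x.

Score every frame under each state as pʳ(1−p)¹⁻ʳ |S|^(−1/2) (1+q/5)^(−3.5). Here p is the state's reversal probability, q = (x−μ)ᵀS⁻¹(x−μ), μ is its mean, and S is 0.6 times the covariance C.

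Lock the switching probability at Δt/τ, trying τ = 86,400 s first. That still allows bouts of a minute, although it will miss momentary darts. Fit a single state to all doses together, then make slightly slower and faster copies. Cycle through forward-backward and posterior-weighted updates of p, μ and one pooled C until they settle. Only then free the covariances and transitions, for exactly one pass.

Before trusting the labels, scramble the frame order of the features and refit, which should leave almost no switches. Watch some labeled footage too, as the Gaussian problem is documented only qualitatively, on one tracker.

Now divide each worm's exits by its dwelling time and fit your curve. Report how the halving concentration changes with τ. Also fit worms separately, since a drug that merely slows roaming could appear to prevent it.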